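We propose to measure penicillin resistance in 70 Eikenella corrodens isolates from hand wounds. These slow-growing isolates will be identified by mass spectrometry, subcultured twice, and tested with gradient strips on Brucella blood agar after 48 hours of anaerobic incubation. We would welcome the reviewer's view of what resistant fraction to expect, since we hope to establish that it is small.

The hoped-for conclusion rests entirely on negative results from a proxy method. Whenever a proxy reads below its reference, some true positives slip under the cutoff, and the condition looks rarer than it is. Here the negatives are the susceptible calls, so I would expect a low figure, but could not say how much of that was due to the method.

Penicillin strips can miss about half the resistance in fastidious anaerobes and anaerobically grown Capnocytophaga. The evidence is limited and the cause unknown, so for Eikenella this is only a suspicion. To settle it, retest the susceptible isolates by reference dilution, with doubling steps spanning the same breakpoint. Divide the missed resistant isolates by all those resistant by the reference, aiming for at most 3%, and report the reference rate before describing resistance as uncommon.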